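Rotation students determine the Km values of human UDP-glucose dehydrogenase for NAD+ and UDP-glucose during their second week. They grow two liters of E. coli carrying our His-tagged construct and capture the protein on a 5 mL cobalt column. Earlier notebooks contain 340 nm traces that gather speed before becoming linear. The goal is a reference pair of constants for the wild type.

1. Before eluting, wash with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak ends. This removes UDP-4-keto-xylose, a bacterial inhibitor that causes those accelerating traces and raises both apparent Km values. Ordinary washes, dialysis and gel filtration leave it bound.
2. Elute and dialyze, then boil and spin a concentrated aliquot. The supernatant should have almost no 262 nm peak, since boiling frees any remaining nucleotide. Otherwise, extend the wash.
3. Confirm that the lag is gone before collecting saturation curves, because normal maximal activity does not prove removal.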